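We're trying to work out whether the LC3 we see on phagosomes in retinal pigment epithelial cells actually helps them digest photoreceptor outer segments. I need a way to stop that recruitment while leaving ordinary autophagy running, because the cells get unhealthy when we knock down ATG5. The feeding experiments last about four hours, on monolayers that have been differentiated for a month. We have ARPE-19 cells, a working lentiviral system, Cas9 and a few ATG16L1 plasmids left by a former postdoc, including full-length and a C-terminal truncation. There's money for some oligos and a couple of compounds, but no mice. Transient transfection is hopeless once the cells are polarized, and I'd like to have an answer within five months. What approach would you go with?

I'd knock out ATG16L1 and rescue with wild type or K490A, a WD40 mutant that blocks phagosomal LC3 recruitment but preserves ordinary autophagy.

1. Sequence the plasmids and make guide-resistant lentiviral versions. Your truncation is a possible second mutant if it retains the WIPI2 and FIP200 sites and removes the whole WD40 domain (residues 1 to 336, say), since a partial propeller can disable ordinary autophagy too. Even clean removal may slow autophagy and lower basal turnover. That varies between systems, so check both against wild type first.
2. Transduce before knocking out, so cells never lack autophagy. Use pools with near-endogenous expression, allowing two months, then differentiate.
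3. Confirm knockout, normal basal and starvation flux (including early time points) and loss of phagosomal LC3.
4. Feed about ten outer segments per cell for an hour, wash, and follow rhodopsin loss at 0, 2, 4 and 24 hours. Normalize to uptake and include a bafilomycin control.

If editing stalls, use inducible SopF, which blocks V-ATPase recruitment of ATG16L1. NOX inhibitors are quicker but less specific.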